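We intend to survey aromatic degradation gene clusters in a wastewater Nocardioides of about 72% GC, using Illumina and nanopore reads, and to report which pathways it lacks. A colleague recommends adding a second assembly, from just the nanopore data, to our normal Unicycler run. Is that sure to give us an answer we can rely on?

With Unicycler alone, a genome above about 70% GC can come out missing whole clusters and over a tenth of its length. So yes, add it, because long-read assembly does recover clusters that hybrids lose. That is established for biosynthetic clusters in Pseudonocardia with older nanopore reads. Results are mixed across labs, so let the comparison show whether your Nocardioides is affected. It cannot prove absence by itself, as it too can miss a cluster call or small plasmid.

Obtain around 70×, exclude reads under 500 bases or below mean quality 9, and run Canu. Polish with Illumina reads in Pilon if your chemistry is older. Annotate both assemblies and align their DNA, overlooking duplicated ends and contaminants. Keep the hybrid unless it lacks regions that long reads cover continuously. In that case, use Canu's assembly plus any read-supported sequence exclusive to the hybrid.

For pathways still missing, map raw long reads to a relative that has them. Report absence when the flanks are well covered and the cluster itself is not.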